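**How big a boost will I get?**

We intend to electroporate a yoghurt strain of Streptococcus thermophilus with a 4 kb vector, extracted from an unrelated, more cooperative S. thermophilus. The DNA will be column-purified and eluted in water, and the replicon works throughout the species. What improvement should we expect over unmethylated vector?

**Best answer**

People will warn you about salt and arcing, but clean DNA in water takes care of that.

I'd question the assumption that a near relative's protection carries over in part. Restriction enzymes recognise particular sequences and marks, so a different pattern needn't earn any credit, and some enzymes specifically attack marked DNA. Your donor could leave the yoghurt strain's sites bare while making the vector vulnerable elsewhere. Thus you may get no boost, or a drop that you'd blame on your competent cells.

Bifidobacteria set the precedent: same-species methylation can perform worse than no methylation, probably through that extra cutting. They should get plasmid from dam⁻ dcm⁻ E. coli unless the donor is recipient-derived or demonstrably matched. I can only suspect this in your species, so measure it. Transform one batch of yoghurt-strain cells in triplicate with equal amounts from your donor and from dam⁻ dcm⁻ E. coli, plus a water control. Keep the donor only if it wins.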